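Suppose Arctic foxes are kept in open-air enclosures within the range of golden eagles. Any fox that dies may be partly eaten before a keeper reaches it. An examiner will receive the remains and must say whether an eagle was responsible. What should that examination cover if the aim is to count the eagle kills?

A count includes only the signs someone looks for. Eagle kills of captive Arctic foxes sometimes leave punctures across the back of the neck and shoulders but none in the skull, so counting pierced skulls can fall short. Some also leave feathers in the mouth, even in scant remains, so the mouth is worth opening. Feeding birds might leave feathers too, which means feathers alone cannot establish a kill. Therefore, add skinning of the neck and shoulders to the skull check, follow up any mouth feathers, and count kills from wounds, tracks and camera images.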